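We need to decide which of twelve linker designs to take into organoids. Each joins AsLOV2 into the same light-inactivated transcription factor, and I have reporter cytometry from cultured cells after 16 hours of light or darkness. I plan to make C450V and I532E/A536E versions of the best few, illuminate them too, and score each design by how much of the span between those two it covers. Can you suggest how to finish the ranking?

Change the reference points first. Under overnight light, both mutants can still switch tenfold or more, and both can have reduced dark activity. Illuminated C450V may sit far below the true dark level, shrinking your denominator and making a mediocre design look excellent.

Rank the designs directly by (dark − background)/(light − background), using plain cells for background, and keep absolute dark output as a second criterion.

For each finalist, make Q513L (full-length phototropin numbering) as the dark reference. It disrupts the relay from the flavin to the Jα helix and is more likely to stay locked. Run it beside its parent and the factor lacking AsLOV2, in darkness and under your actual 16-hour illumination. Accept it only if its ratio is near one and its output resembles that parent's in darkness, since a dead variant is also flat. Do not treat I532E/A536E as the fully lit floor.

Experience with these mutants varies among labs, and Q513L may not lock every fusion, so check each finalist separately before committing organoids to it.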